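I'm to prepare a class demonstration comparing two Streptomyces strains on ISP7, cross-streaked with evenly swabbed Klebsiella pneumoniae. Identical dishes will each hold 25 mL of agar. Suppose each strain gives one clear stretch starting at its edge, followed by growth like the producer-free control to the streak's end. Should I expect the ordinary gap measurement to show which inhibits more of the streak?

Unequal agar depth could distort the comparison, but equal volumes in identical dishes dispose of that.

I am reducing a whole streak to one number, and a score designed for the usual pattern shortchanges cases that depart from it. With this pairing on ISP7, the indicator can grow beside a producer and be inhibited farther out, so that even an active strain scores zero.

For that error to arise, though, some inhibition must lie beyond the first growth. Here each clearing starts at the producer, and everything after it matches the control. The gap contains all the inhibition there is.

So I expect the longer gap to identify the right strain. I'll measure from each producer's edge to the first growth and compare the distances as usual.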